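Pesticide testing is meant to keep contaminated herbal products off the shelves. The analyst runs an extract through a gas chromatograph and mass spectrometer, and compares it with standards in solvent. Certain residues, though, can give only about half their proper response, possibly through an interaction between the extract and an additive meant to protect them.

Now visit a DNA repair lab. Purified enzyme readily processes damaged DNA fixed in a well. Crude nuclear extract contains that enzyme, yet adding more can give less activity, probably because other proteins crowd onto the DNA. In both labs, flawless standards say little about detection in mixed company.

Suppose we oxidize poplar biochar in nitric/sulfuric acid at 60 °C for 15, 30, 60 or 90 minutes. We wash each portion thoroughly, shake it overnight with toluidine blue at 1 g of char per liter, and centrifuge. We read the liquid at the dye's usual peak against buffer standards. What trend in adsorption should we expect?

Ask what company the dye keeps. Our standards contain only dye and buffer, whereas our samples contain whatever the char gives off, and that may mute the response. Leachate is our herbal extract or crowding protein, and residual dye is what gets undercounted. Since we calculate adsorption by difference, it would probably come out too high. We might see a jump at the longer treatments and wrongly credit a better surface.

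Why the longer ones? No analogy tells you that. It is a particular finding, from limited evidence, that 60 to 90 minutes, and possibly as little as 30, can leave poplar char shedding fragments despite washing. They apparently bind the dye, and its band moves about 35 nm redward. A char-only blank subtracts their brown color and leaves the shift in place.

So before plotting any percentage, scan each supernatant, subtract its matching dye-free leachate, and overlay the dye-only control. Wherever the band has moved, report the shift and keep that point off your adsorption curve.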